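Antibody staining is meant to tell an immunologist how much of a protein cells carry. Stain intact cultured T cells for the receptor TIM-3, and the signal can fall as the culture ages, although the total is rising. Older cells keep much of it inside, beyond the antibody's reach. Anything added from outside reports only on what it can get to.

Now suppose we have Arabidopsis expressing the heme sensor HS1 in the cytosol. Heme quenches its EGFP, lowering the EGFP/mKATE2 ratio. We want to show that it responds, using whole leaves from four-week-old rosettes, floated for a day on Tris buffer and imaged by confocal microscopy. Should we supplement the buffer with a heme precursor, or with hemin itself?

Here too we would apply something outside and read its effect inside, so exclusion would look like a negative result. Hemin is our antibody, the sensor is our hidden receptor, and between them lie cuticle, wall and membrane. We could end up discarding a good sensor line. The immunologist can fix and permeabilise her cells, but we need ours alive.

In Nicotiana benthamiana discs, hemin without surfactant can leave even a cytosolic sensor unmoved, probably through poor uptake. Laboratories differ on this, and for Arabidopsis it is only a suspicion.

So choose the precursor, and let the leaf make its own heme. Give 0, 0.5, 1 and 2 mM 5-aminolevulinic acid, or ALA, for about 24 hours in darkness, and expect falling ratios. Inhibit synthesis in other leaves with 125 to 500 µM gabaculine, and expect rising ones. Both work in cytosol, plastids and mitochondria, though nuclei barely respond. To check hemin in your hands, run it alongside: a response to ALA alone points to delivery.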